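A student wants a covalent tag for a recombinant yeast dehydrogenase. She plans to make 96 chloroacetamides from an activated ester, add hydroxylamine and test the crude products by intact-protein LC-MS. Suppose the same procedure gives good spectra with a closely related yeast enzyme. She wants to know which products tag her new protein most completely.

Does the relative's success justify the quench?

No. Some recombinant OTU deubiquitinases lose MS signal with hydroxylamine-quenched libraries while their relatives don't, according to uncontrolled screening observations. Her dehydrogenase's tolerance is unknown.

How should she decide?

She should compare absolute protein signal with DMSO and with quenched and unquenched reagent blanks in one run. A quench that preserves signal stays, while failure of both blanks calls for purified products.

Suppose only the unquenched blank matches DMSO. What follows?

She screens unquenched with reagent-only controls, rejects multiple labellers, and purifies and retests compounds that beat their parent fragments.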